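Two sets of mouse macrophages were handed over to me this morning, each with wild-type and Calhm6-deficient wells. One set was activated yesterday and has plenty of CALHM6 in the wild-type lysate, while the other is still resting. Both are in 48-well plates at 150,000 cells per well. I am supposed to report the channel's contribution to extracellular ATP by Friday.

My first instinct is to take the high expressers and chelate calcium for a few minutes, as I would for CALHM1. But that gives no detectable CALHM6 signal even with ample protein. Most of it is intracellular, and it probably contributes only once brought to the surface.

I should therefore catch ATP as activation unfolds. The resting set is preferable, since the protein appears within two hours of stimulation anyway. I will keep those cells in regular medium, calcium included, and make a single addition giving 1 mM ARL 67156, 50 µg/ml poly(I:C) and 100 ng/ml LPS. Comparison wells get just ARL 67156, which restrains ATP hydrolysis. Then the plate sits at 37°C for three hours. Any rinse would throw away my sample.

After reading supernatants by luciferase against nanomolar standards in the same medium, I will calculate stimulated minus unstimulated for each genotype, then wild type minus knockout. LDH will flag leakage, and spiked ATP will reveal losses.

Using yesterday's activated cells is untested. They would need both stimuli during collection and their own time course.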